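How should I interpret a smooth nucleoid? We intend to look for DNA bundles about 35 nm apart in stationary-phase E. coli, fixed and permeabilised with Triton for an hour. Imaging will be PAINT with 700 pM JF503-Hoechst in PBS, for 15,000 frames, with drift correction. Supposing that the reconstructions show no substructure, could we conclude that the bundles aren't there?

Best answer. You would be arguing from an absence near the resolution limit, with one contributor to that limit left at its default. Even when a label needs no chemical help to blink, the bathing solution can affect its photon yield. Dimmer molecules are placed less accurately, and the finest detail disappears first.

In PBS, expect JF503-Hoechst to give a precision near 18 nm. That corresponds to a blur about 42 nm wide at half maximum, which exceeds your spacing. Real bundles could easily look smooth, so you could say only that you hadn't resolved any.

The same probe reaches about 12 nm in Tris with cysteamine (MEA), narrowing the blur to roughly 28 nm. The recipe probably alters the dye's local environment, though that is unproven. People leave thiols out for fear of dark states, but binding events here last about as long as in PBS. Use fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, brought to pH 8.0 after the MEA is added. Your spacing will still be demanding, so measure nearest-neighbour precision before merging localisations, and check that the bundles would be detectable at that precision and your sampling density before interpreting a smooth image taken in this buffer.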